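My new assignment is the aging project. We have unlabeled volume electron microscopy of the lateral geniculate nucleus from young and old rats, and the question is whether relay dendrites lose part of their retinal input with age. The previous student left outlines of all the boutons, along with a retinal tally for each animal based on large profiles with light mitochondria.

What else could be in those tallies? F2 boutons, the dendritic terminals of interneurons, reach similar sizes and sometimes have equally light mitochondria. An apparent age effect could therefore reflect inhibitory terminals. The tallies remain putative, and possibly high, until I've examined each candidate all over for incoming synapses and followed the survivors to their parents. Receiving as well as making synapses, or arising from a presynaptic dendrite, removes a bouton from the retinal count. Support for this concern is limited to mice and is inconsistent, so I'll also rate verified interneuron terminals blind at both ages.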